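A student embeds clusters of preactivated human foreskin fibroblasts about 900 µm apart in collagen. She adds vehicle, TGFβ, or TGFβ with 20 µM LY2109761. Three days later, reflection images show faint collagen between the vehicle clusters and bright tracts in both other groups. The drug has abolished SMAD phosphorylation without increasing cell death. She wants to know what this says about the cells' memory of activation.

Such images can arise when a drug blocks one stimulus while supplying another. LY2109761 suppresses remodeling near 2 µM, but at 20 µM it can promote remodeling through MEK–ERK, leaving SMAD off and cells alive.

Question 1. Has she demonstrated lasting, receptor-independent remodeling?

No. The drug could have produced the tracts, and her faint vehicle gels suggest that the cells still need stimulation.

Question 2. Which experiment would resolve this?

She should measure remodeling at five threefold steps from 0.25 to 20 µM, both with and without TGFβ, at matched DMSO. Inhibition equals the fall from the TGFβ signal divided by the gap between TGFβ and vehicle. Inhibition that peaks and then fades, with tracts in high-dose wells lacking TGFβ, points to the drug. MEK blockade cannot decide the matter, since it stops both kinds of remodeling.

Question 3. Which dose should she use afterward?

She should take the lowest that silences SMAD and suppresses tracts without increasing death or the phospho-ERK to total ERK ratio. The turning point is poorly established, so her own titration must decide.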